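Thermal shift mapping is meant to show which part of a protein binds a compound. Users remove a domain and see whether a small rise in melting temperature disappears. Unfortunately, detergent can pass the same test, probably because that domain offers a water-repelling surface to which many things cling.

Feeding experiments have a comparable weakness. Beetle larvae missing an enzyme for digesting plant walls survive better when it is supplied, but an unrelated protein gives some benefit too, probably as a readily available meal. In each case, something with none of the intended activity yields part or all of the signal.

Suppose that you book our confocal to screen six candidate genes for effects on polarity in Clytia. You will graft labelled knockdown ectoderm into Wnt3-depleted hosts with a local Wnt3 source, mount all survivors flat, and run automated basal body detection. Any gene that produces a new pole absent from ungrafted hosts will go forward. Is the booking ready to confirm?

We would first ask what else enters the specimen with your treatment, because its bulk and placement will be scored along with it. Here the transplanted tissue takes the place of the sticky molecule or the extra food. When incompletely integrated, it can act as an aboral pole and reorient distant host cells with no candidate knockdown, probably through strain or altered adhesion. Your screen could advance an irrelevant gene. Unlike added detergent or protein, this burden varies from one operation to the next, so control grafts are necessary but insufficient.

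Please mount with spacers and book enough time for deep cortical actin stacks. Before running detection, flag grafts that protrude, form rosettes or have smooth borders ringed by elongated cells. Report these per treatment, and call hits only among flush, unflagged grafts, against matched controls. Place grafts well away from the Wnt3 source, which can conceal real effects. Finally, analyse each side separately, since false poles are radial, whereas core polarity knockdowns reverse aboral neighbours and spare oral and lateral ones.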